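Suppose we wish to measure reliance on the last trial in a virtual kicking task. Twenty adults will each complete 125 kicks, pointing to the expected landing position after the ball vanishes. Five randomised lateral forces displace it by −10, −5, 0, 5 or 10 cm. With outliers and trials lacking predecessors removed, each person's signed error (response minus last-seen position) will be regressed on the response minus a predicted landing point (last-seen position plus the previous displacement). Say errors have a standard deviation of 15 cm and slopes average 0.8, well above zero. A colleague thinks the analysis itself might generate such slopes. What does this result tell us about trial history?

Your colleague's concern can be checked by writing out the two variables. Call the signed error E and the previous displacement D. Your outcome is E, and your predictor is response minus last-seen position minus D, which is simply E − D. Every bit of pointing scatter therefore appears on both sides of the regression.

Now compare the sizes. Five equally likely displacements of −10, −5, 0, 5 and 10 cm have a variance of 50 cm², while your errors have a variance of 225 cm². If people ignore the previous trial completely, E and D are independent, and the expected slope is 225 divided by (225 + 50), or about 0.82. That is essentially your whole result. Removing outliers and first trials leaves the shared term in place, and more participants would only make the artefact more significant.

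The slope is also insensitive to real reliance. If people shifted their responses by 20% of the previous displacement, with the same total error variance, it would be 215/255, or about 0.84. Meanwhile, someone with no history effect would move from 0.67 to 0.89 merely because their scatter rose from 10 to 20 cm. Differences between people could easily reflect precision alone.

So a slope of 0.8 gives you no evidence of reliance on the last trial, although it doesn't establish its absence either. Shuffling the previous displacements within each person should return about the same value, and that is the proper null for this statistic. Better still, regress signed lateral error directly on the previous displacement, including the current displacement if any of it is visible before the ball vanishes. That coefficient is zero without a history effect and estimates the fraction carried over. Your existing design should give a group standard error of roughly 0.04, before allowing for differences between people, so reanalysis could detect moderate reliance.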